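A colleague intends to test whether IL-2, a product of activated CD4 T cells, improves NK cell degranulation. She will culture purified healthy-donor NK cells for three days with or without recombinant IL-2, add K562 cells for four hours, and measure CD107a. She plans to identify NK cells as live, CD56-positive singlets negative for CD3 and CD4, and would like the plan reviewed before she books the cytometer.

Her gate is appropriate. The time to question it is when NK cells have been exposed to T cells or their material. After three days with autologous, bead-activated CD4 T cells, around 5–40% of healthy-donor NK cells stain for CD3 and many show weak CD4 staining. A double-negative gate then misses real NK cells, which is the reason for labelling them with a tracking dye before such cultures.

Here the IL-2 is recombinant. The only cells added to the purified NK cells are K562, which have neither CD3 nor CD4. She therefore needs no tracking dye to recover missing NK cells, and can work as follows.

1. Check purity after isolation, as for any NK preparation.
2. Plate equal numbers of NK cells with and without IL-2, and culture them for three days.
3. Wash and recount the live cells, so that differences in survival do not alter the ratio of effectors to targets.
4. Divide each culture between wells with K562 and wells without targets. The latter will show background degranulation.
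5. Add the CD107a antibody at the start of the four hours, and monensin after the first hour.
6. Harvest, disperse clumps, and stain for viability, CD56, CD3 and CD4. Prepare the usual compensation controls.
7. Select lymphocytes by scatter, allowing for the larger size of stimulated NK cells. Then select singlets, live cells and CD3−CD4−CD56+ events, using the same sequence throughout.
8. Subtract the CD107a-positive percentage without targets from the matching percentage with targets. Compare the corrected values with and without IL-2 within each donor.

Excluding CD3 does its ordinary job in this assay, which is to remove the occasional T cell left after purification. She should book the cytometer and run the experiment with the gate she proposed.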